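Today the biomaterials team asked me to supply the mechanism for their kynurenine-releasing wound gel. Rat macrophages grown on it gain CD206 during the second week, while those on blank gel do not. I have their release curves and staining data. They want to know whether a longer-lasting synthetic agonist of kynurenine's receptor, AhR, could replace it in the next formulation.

First I must stop the cells from metabolizing kynurenine and see whether its product restores the response. I will set up blank gel, kynurenine gel and blank gel plus quinolinate, matched to the released kynurenine concentration. Each gets either solvent or UPF648, which inhibits kynurenine 3-monooxygenase. Mass spectrometry of cells and medium has to show that quinolinate production really drops.

My reason is the delay. Macrophages can build up quinolinate over days, making it the likely cause of a late CD206 rise. A synthetic AhR agonist would supply none, so the swap could discard the very thing that makes the gel work.

I will read CD206 around day 6 and again in week two. An earlier response to quinolinate would be suggestive. An inhibited kynurenine gel that fails, beside inhibited quinolinate wells that still respond, would convince me.

In that case I will test the proposed route, in which NMDA receptor activation removes Foxo1 and frees PPARγ. Its support is mainly from mice, and the receptor needs checking by knockdown. Should the gel work despite confirmed inhibition, the AhR agonist becomes worth trying.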